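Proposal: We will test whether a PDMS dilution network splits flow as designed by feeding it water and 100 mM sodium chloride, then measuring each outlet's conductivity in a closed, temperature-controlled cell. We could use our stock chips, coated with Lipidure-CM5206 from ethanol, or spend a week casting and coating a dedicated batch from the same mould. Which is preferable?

Review: Evaporation often troubles small samples, but the closed cell takes care of it. The stock chips do carry a finish deposited from a liquid that hardly penetrates them, and such finishes probably hold poorly. In protein work this matters: ethanol-coated PDMS can adsorb much like untreated PDMS, and durable blocking comes from applying the polymer at 0.5 wt% in 1:9 ethanol/chloroform.

That failure requires a solute that sticks to the exposed wall. Your streams contain no protein, and PDMS does not measurably deplete salt at this concentration. The conductivities will report the mixing ratios whether the film stays or goes. Use the stock chips as they are and save the week.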